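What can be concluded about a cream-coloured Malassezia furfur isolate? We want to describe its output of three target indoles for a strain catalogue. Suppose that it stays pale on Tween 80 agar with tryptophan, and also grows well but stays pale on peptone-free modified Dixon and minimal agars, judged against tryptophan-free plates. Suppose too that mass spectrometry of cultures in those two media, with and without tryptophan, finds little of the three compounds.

Base the call on the measured compounds, and work outward from there. Plate colour depends on both strain and medium, so paleness on Tween 80 agar alone can conceal a producer, as it does with CBS14141. Here the isolate is also pale on both bases that reveal that strain's browning. Good growth excludes a simple lack of cells. Colourless indoles could still escape the eye, but mass spectrometry measures the targets directly. The conclusion thus stands without the Tween 80 plate. Catalogue the isolate as a low producer of these three indoles under the tested conditions.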